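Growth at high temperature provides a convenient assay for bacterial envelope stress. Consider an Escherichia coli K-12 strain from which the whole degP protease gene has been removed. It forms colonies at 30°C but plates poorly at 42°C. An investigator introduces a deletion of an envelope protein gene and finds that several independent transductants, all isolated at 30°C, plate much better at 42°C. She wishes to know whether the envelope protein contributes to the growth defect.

The first consideration is the nature of the original mutation. Where heat sensitivity comes from an unstable protein, apparent rescue may reflect recovery of that protein, even in independent isolates, and its abundance should be measured at restrictive temperature. Here the degP gene is gone. No change in folding, expression or turnover can bring DegP back, so ordinary analysis can proceed without an immunoblot.

Grow the wild type, each single deletion and the double-deletion isolates at 30°C. Plate serial dilutions at both temperatures, and calculate plating efficiency as colony-forming units per milliliter at 42°C divided by the same quantity at 30°C. Compare genotypes across replicate cultures.

As with any deletion phenotype, verify the constructs by PCR and complement. Supply the envelope protein gene at approximately its normal expression level, using an empty vector as the control. If the doubles consistently plate better and the returned gene restores sensitivity, conclude that the envelope protein contributes to poor growth at high temperature in cells without DegP.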